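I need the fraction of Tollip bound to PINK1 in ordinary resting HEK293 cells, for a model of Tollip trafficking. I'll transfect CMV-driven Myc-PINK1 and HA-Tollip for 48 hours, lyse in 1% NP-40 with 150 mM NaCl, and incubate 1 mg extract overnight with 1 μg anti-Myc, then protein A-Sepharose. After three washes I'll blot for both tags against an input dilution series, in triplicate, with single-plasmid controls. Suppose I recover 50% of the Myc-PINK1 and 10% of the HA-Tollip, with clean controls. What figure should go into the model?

Let's start with the arithmetic. We recover half the PINK1 and a tenth of the Tollip, so correcting for capture gives 20% of HA-Tollip bound in this extract.

Now let's follow a PINK1 molecule in a resting cell. It reaches a healthy mitochondrion, is imported, is cleaved by PARL and is released for proteasomal destruction, with a half-life of roughly tens of minutes. Very little accumulates, while Tollip is stable and comparatively abundant. With one-to-one binding, 20% occupancy would need at least one PINK1 for every five Tollip molecules, which is very unlikely.

Under the CMV promoter, we flood that disposal route for 48 hours. PINK1 accumulates, plausibly by orders of magnitude, and meets excess Tollip. Even a real interaction then reaches an artificial occupancy, and our single-plasmid controls cannot detect that.

Next we dissolve the compartments and leave the proteins together overnight, when new complexes can form, before washing, when weak ones fall apart. That could shift recovery severalfold either way, so 20% is not even a dependable figure for the transfected cells.

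We should put neither 10% nor 20% into the model. The resting fraction is probably far lower, as a rough guess around 1% or less, and this experiment cannot determine it. We can measure endogenous copies of both proteins and use the PINK1-to-Tollip ratio as a ceiling, then try a rapid endogenous immunoprecipitation with a PINK1 knockout control. Meanwhile, we should treat the parameter as near zero and test the model's sensitivity to it.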